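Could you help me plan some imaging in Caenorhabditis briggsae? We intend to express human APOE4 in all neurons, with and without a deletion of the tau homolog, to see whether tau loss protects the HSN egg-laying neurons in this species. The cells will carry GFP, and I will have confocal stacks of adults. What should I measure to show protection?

The usual choice is soma size and brightness, but a modifier can change these without changing function. In C. elegans, deleting the tau gene ptl-1 makes the soma look larger and dimmer without increasing internal hatching (bagging). There, kinks in the proximal axon do track bagging. Your species will need its own check.

Prepare control, deletion-only, APOE4 and combined strains. As a precaution against distortion by larvae, sterilize all imaging groups. FUdR from mid-to-late L4 works in C. elegans. On adult day 3, image 80–100 worms per genotype, strictly on their sides, and score blind.

Between soma and vulva, accept a single ventral run or two segments at a right angle, checking that your controls look this way. Count anterior hooks, extra turns near 90° and atypical stretches near 45° as abnormal, and compare fractions by chi-squared test.

Record blebbing, beading and missing processes or cells separately, confirming losses without relying on GFP. Then score bagging in fertile siblings. Cite a shape measure as evidence of protection only if it orders all four strains as bagging does.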